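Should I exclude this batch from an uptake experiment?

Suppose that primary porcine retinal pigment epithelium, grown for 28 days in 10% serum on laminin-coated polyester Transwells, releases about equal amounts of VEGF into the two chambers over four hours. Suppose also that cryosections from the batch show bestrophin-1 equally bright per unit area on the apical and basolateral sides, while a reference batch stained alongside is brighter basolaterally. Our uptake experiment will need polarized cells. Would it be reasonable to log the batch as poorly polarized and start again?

Best answer: Yes, exclude it.

The time to hesitate is when a flat VEGF ratio is the only evidence against a culture. Porcine cells grown your way give a roughly even four-hour ratio on laminin at day 28 even when bestrophin-1 (BEST1) is concentrated basolaterally. Someone relying on the ELISA alone can therefore throw out monolayers whose membranes are polarized, and looking at BEST1 is how they avoid it.

In your scenario, you have that information already. The sections show no basolateral enrichment, and the reference batch shows that your staining can detect it. Whatever lies behind the VEGF result, the cells fail on a direct measure of membrane polarity, so the ordinary interpretation holds.

Handle it as you would any failed batch.

1. Write down the BEST1 result from the images you have, as (basolateral intensity/area) ÷ (apical intensity/area). Enrichment would put this above one, and equal brightness puts yours at about one.
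2. File the VEGF amounts with it, along with any routine resistance readings and photographs. Give the missing BEST1 enrichment as the main reason for rejection, so that the record is clear to the next person.
3. Withdraw the remaining inserts from the uptake experiment. There is no need for another VEGF collection, because a different secretion ratio would not change what the sections show.
4. Set up replacement cultures and put them through your usual day-28 quality control. A single failed preparation is no reason to abandon laminin, so you can keep the coating.

Uptake measurements depend on transporters being on the proper side of the cell, and this batch gives you no grounds for trusting that. Log it as poorly polarized and seed a new one.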